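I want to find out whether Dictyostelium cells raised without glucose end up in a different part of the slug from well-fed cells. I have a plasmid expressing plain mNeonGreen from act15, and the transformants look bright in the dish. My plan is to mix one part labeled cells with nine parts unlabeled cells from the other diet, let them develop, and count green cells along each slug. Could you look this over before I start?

Change your tracer to Achilles. Unfused mNeonGreen has a free C-terminus, and in that form it can lose most of its fluorescence by the slug stage despite looking bright during growth. In your mixture, the few cells still glowing would pass for successful sparse labeling. Putting a partner after mNeonGreen can preserve signal, but a standalone label calls for Achilles, which works with 488 nm excitation and a GFP filter.

Labs differ on whether they see this loss, so first develop each labeled population undiluted and confirm that cells glow throughout the slug.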